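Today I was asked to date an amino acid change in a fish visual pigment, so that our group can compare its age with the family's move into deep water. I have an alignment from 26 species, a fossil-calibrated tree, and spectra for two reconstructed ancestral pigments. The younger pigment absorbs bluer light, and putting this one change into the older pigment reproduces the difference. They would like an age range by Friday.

Any date I give assumes that the change belongs on that branch, and the spectra cannot establish that. With so few species, later independent gains could be reconstructed as one ancient event, even if the ancestral blue shift is real. I'll first gather all usable homologs, especially early-branching members of each lineage and close outgroups, then re-estimate the tree and ancestors and count the residue's origins. If early branches lack it while separate nested clades carry it, I may have several younger events to date. Meanwhile, I can only call it sufficient.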